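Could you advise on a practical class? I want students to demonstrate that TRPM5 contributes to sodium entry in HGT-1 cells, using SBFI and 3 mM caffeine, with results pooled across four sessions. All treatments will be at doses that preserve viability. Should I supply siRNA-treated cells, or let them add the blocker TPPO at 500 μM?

Most people would ask about toxicity, but your doses already allow for that. I'm more concerned about treating a with-and-without difference as belonging to one protein, because whatever else the blocker alters lands in that difference too. Binding assays meet this when a competitor meant to displace a peptide-tagged antibody fragment from its receptor also lowers binding on nominally receptor-free cells.

Your receptor-free equivalent may be other channels, and students would conclude that TRPM5 opposes sodium entry. By itself, 500 μM TPPO gives about the same rise as caffeine, and combining them roughly doubles it. Knockdown removes most of the caffeine response.

So supply the silenced cells, verified by qPCR, with mock and non-targeting controls. Nicotine is no substitute, as it lowers resting sodium, and 9-phenanthrol, for TRPM4, interferes spectrally with SBFI. Have each session run six vehicle and six caffeine wells per group, comparing ratios at 30 minutes.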